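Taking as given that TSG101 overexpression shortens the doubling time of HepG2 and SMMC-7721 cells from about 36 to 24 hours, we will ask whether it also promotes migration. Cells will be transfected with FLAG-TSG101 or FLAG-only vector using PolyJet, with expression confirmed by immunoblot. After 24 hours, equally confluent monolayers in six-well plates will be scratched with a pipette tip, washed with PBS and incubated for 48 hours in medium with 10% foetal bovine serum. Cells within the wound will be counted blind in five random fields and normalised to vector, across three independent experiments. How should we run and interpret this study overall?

Normalising to vector cancels only what the two arms share. Transfection stress, scratching and starting confluence are matched, but division rate is not, and a cell born in the wound counts just like one that crawled there. Ten per cent serum supports division throughout the assay, and although crowding slows growth behind the edge, cells entering the gap are released from that restraint.

Over 48 hours, a 24-hour doubling time gives fourfold expansion, while a 36-hour doubling time gives about 2.5-fold. The ratio is roughly 1.6 with no difference in motility. Late entry into the wound, incomplete transfection and fading expression could reduce this, but even half that excess would resemble a respectable migration phenotype. Equal confluence at the start cannot correct a difference that accumulates afterwards.

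As planned, the study will probably show more TSG101 cells in the wound whether or not they migrate faster, so that result would not establish increased migration. Division should be arrested in both arms, for example with mitomycin C at roughly 10 µg/mL for two hours before scratching, titrated for each line. Parallel cell counts and EdU labelling should confirm equal arrest and preserved viability. The same marked fields should then be imaged at zero, 12 and 24 hours, ideally with tracking of individual edge cells. An advantage that persists under arrest supports migration, whereas one that disappears points to proliferation.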